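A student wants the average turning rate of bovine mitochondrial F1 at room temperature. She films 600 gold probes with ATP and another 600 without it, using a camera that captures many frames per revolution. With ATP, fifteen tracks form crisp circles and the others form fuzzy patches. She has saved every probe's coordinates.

**Why not average the fifteen circles?**

The patches may hide most rotors, and circles can be disproportionately slow.

**Why not track angles for all 600?**

Some probes are stationary, and noisy rotors lose turns through false center crossings, so speed again reads low.

**What should she do?**

She should obtain forward power F and reverse power R from each spectrum of x + iy. She keeps probes whose sum(F − R)/sum(F + R), above drift frequencies, reaches a threshold that almost no controls pass, starting at 0.15. She then fits Gaussians to F − R and averages the centers of well-fitted peaks.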